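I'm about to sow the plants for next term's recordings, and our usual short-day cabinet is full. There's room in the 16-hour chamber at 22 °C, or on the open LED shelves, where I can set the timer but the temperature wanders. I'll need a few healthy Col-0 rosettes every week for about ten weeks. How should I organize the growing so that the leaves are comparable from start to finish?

Use the LED shelves on short days, since Col-0 bolts early under 16 hours. Set 8 to 10 hours at 120 to 150 µmol m⁻² s⁻¹, and screen out evening room light.

Sow six to eight pots weekly, starting six weeks before recording, after three days of stratification at 4 °C. Keep the compost and watering constant, rotate the trays, and always harvest the same leaf positions at the same age and time of day.

Put a temperature logger at plant height now. Roughly 19 to 24 °C is workable, but check nights and weekends, when heating may go off. If it swings much further, grow everything in the 16-hour chamber and harvest at about three weeks, before bolting. Stay with one location for the whole series.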